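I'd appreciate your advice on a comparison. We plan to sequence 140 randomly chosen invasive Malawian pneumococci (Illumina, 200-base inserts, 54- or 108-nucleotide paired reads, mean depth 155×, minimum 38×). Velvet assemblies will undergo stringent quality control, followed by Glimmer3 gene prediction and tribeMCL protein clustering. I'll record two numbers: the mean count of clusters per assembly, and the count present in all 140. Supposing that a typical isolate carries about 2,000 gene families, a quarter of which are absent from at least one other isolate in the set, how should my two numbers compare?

On the stated supposition, a typical isolate has 2,000 families, of which 500 are missing somewhere else in the set, leaving 1,500 shared by all. The question is whether the pipeline preserves that ratio.

The main risk is that a false absence barely affects the mean but removes a whole family from the strict core. If misses were independent and evenly spread, a rate of one in 10,000 per gene per assembly would cost about 20 core families across 140 genomes. One in 1,000 would cost about 200. A substantial distortion therefore needs every assembly to lose one or more otherwise universal families, and largely different ones each time.

That is unlikely with these data. At a minimum of 38× and a mean of 155×, random coverage gaps are negligible, and stringent quality control should remove the poor assemblies that would contribute most losses. Short reads and 200-base inserts will break contigs, but mainly at the same insertion sequences, RNA operons and repetitive surface protein genes in each isolate. Recurrent failures cost each family only once, and many of those genes are accessory anyway. A gene cut by a contig end also often leaves a fragment that still joins the correct cluster.

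Gene calling and clustering add a second, modest uncertainty. Glimmer3 can call short genes inconsistently, while tribeMCL can merge paralogues or leave fragments as extra clusters. These effects plausibly shift the counts by tens to a hundred or so, which is small beside the biological gap of 500.

The mean should therefore be near 2,000 clusters and the count present in all 140 near 1,500, probably slightly below, at roughly 1,400–1,500. The core should be about 70–75% of the mean, with the difference chiefly reflecting real variation in gene content.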